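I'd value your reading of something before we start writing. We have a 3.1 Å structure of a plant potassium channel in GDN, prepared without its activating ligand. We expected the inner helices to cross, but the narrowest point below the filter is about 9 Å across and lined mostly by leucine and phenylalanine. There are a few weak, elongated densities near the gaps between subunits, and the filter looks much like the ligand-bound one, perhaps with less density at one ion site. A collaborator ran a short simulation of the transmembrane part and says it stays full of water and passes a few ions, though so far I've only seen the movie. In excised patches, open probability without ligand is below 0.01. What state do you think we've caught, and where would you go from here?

My best bet is a closed state without a bundle crossing. A 9 Å leucine and phenylalanine constriction can exclude ions by dewetting, and your elongated densities could be lipid or detergent entering through fenestrations. Both mechanisms may operate in calcium-free BK. A nonconducting filter comes second, though one weaker site at 3.1 Å is thin evidence. An open state favoured by GDN comes third.

The movie doesn't overturn your recordings. If the backbone was restrained, a closed pore could stay wet and pass ions, because drying can require the inner helices to move slightly together. Short runs can also stay wet with high voltage, empty fenestrations or a truncated pore that drifts wider. Ask for the restraints, voltage, pore diameter over time and crossing counts. Then request three to five unrestrained 500 ns replicas at zero voltage, with and without lipids in those densities, using the ligand-bound structure as a control that should stay wet. Substantial drying in both supports a hydrophobic gate, while closure only with lipids implicates them.

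Meanwhile, compare the densities and ion sites in both maps at matched resolution, including C1 refinements, and check that the 9 Å allows for atomic radii. The best experiment is polar substitution at the constriction, which should raise ligand-free open probability. If it doesn't, probe the filter through potassium dependence and try nanodiscs.

For now, I'd write "ligand-free, putatively nonconducting" and present the gate as a hypothesis.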